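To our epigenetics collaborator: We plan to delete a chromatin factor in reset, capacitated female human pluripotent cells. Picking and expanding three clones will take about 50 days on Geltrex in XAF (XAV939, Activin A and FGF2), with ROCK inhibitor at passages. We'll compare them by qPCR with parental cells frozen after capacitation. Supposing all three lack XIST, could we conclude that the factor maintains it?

Reply: Your clones will differ from their reference in culture history as well as genotype. Whenever a state can decay unprompted, that design credits the intervention with whatever time and growth conditions have done. Agreement among clones doesn't help, because they share the history.

Here that history is enough to produce your result. Although XAF continues the Wnt inhibition of capacitation, unedited cells can lose XIST entirely within 50 days in it, whereas they keep expressing it in E8. This is known from just one line, and no particular ingredient can be blamed. Still, you could end up assigning a maintenance role to a factor that has none.

Move the cells to E8 straight after capacitation, and take mock-edited clones through identical handling. Examine both groups at about three weeks and at harvest, alongside baseline coverslips. Call a cell eroded when it lacks both an XIST cloud and an H3K27me3 domain, since XACT may remain on a recently silenced X. Attribute the loss to your deletion only if the age-matched controls in E8 keep both marks.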